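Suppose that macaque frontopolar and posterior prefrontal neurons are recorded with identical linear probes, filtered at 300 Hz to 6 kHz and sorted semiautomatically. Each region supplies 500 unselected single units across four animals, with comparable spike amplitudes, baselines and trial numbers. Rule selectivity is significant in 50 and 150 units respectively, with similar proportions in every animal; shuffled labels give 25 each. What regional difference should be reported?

Let's begin with what we are counting, which is units whose firing differs enough between rules to pass a test. With no rule information, we would expect the shuffled result of 25 in 500, or 5%, in each region. We actually have 10% in frontopolar cortex and 30% in posterior prefrontal cortex.

Could we simply be detecting selectivity more easily at the posterior site? Poorer isolation, fewer spikes or fewer trials can all hide tuning, but they would need to differ substantially to create a threefold gap. We have the same probes and processing, unselected units, and comparable amplitudes, baselines and trial numbers, so that explanation has little support. Neighbouring units are also not fully independent, but similar proportions in all four animals make one lucky penetration or unusual monkey an unlikely cause.

Could the frontopolar count be entirely false positives? Chance gives us 25 with a standard deviation of roughly five, so 50 is well above that, even allowing for some clustering.

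We should report that detectable rule selectivity is more common in posterior prefrontal cortex, at 30% versus 10%, consistently across the four animals. The difference is 20 percentage points, with a rough 95% interval of 15 to 25 if we treat units as independent. We should give the 5% shuffled rate alongside it, which puts the regions 25 and 5 points above chance. Both carry rule information, and the posterior region has three times as many significant units.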